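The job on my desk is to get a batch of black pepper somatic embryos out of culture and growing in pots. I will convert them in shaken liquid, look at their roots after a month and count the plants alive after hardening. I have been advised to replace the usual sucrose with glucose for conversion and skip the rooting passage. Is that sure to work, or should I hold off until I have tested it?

It is dependable enough to use straight away, though it does not promise every plant. Black pepper embryos converted in liquid with 3% sucrose make weak taproots, and about half the plants die in hardening even after a charcoal rooting passage. With 3% glucose the taproots are thick and branching, and nearly all survive direct potting. That holds for Karimunda and its selection Sreekara in a plant room. Unrelated cultivars are untested, but glucose is a reasonable first choice for them too.

The reason is less settled. Faster glucose uptake and effects on auxin transport may build the roots that keep plants alive, or sucrose plantlets may die from their glassiness or the extra passage. The procedure works either way, so these are my steps.

1. I multiply the embryos on hormone-free Schenk and Hildebrandt (SH) medium with 1% sucrose, in darkness at 25°C. They barely multiply in 3% glucose, so I must not switch early.
2. I make hormone-free liquid SH with 3% glucose, set it to pH 5.8 and autoclave it at 121°C for 15 minutes. This is the choice that matters most.
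3. I put about 50 mg of embryogenic mass, torpedo stage onward, into 50 mL in each 250 mL flask.
4. I shake the flasks under 16-hour days and replace the medium after 15 days.
5. At 30 days I pot into 1:1 sand and potting soil in 4 × 4 cm pots. Any poorly rooted plantlets go first onto solid Woody Plant Medium with 2% sucrose and 0.1% activated charcoal, which is workable, although its benefit for survival is unknown.
6. I cover the pots with moistened clear bags for 15 days at 25 ± 2°C and 70% humidity, under 16-hour days at 400 μmol/m²/s, and then count survivors.

I will convert the whole batch in 3% glucose and have the pots ready for day 30.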